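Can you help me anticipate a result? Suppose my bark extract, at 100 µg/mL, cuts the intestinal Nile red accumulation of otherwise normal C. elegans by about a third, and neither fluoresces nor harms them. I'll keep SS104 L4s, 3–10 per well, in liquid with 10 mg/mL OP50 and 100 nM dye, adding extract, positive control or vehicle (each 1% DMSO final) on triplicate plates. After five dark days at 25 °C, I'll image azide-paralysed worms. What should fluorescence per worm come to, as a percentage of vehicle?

SS104 worms are temperature-sensitive steriles, so at 25 °C you should be imaging the adults you started with, without a growing population consuming the food and dye. With only 3–10 worms per well, 10 mg/mL OP50 is generous, and darkness protects the Nile red. Since the extract neither fluoresces nor harms the animals, the signal should follow intestinal dye accumulation.

Could five days in 1% DMSO shift fat stores or dye uptake? It might do so slightly, but worms generally tolerate that concentration, and the extract, positive control and vehicle wells all receive it for the same time. Any proportional shift cancels when you divide by vehicle. To change the percentage appreciably, the solvent would have to interact strongly with the extract or nearly abolish staining, and there is no reason to expect either at 1%.

Background-subtracted fluorescence per worm should therefore come to about two-thirds of the control value, or roughly 67% of vehicle, with some scatter among the three plates.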